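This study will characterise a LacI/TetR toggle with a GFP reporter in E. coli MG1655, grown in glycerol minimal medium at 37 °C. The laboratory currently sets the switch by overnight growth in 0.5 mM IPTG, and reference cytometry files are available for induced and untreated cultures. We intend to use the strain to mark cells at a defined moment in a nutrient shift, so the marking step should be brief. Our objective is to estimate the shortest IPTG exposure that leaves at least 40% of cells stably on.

The minimum will be estimated separately at each of several concentrations. A dose that suffices overnight may be far too weak for a brief pulse, so timing 0.5 mM alone could overstate the requirement severalfold.

We will cross 0.5, 1.25, 2.5 and 5 mM IPTG with exposures of 15, 30 and 60 minutes, plus overnight. Doses that impair growth will be excluded. Cells will be washed twice and grown without IPTG for six doublings before cytometry. The outcome will be the fraction above a gate set on untreated cells, since pulsed cells may be on yet dim. A condition will count only if an identically pulsed construct lacking the feedback repressor has returned to off.

For each dose, we will select the shortest exposure reaching 40%. Because the benefit in this circuit is unknown, we will extend the range until extra IPTG stops helping or becomes toxic, then sample more finely near the boundary. Persistence will be checked through the nutrient shift. Every estimate will state duration, concentration, switched fraction and time since washout.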